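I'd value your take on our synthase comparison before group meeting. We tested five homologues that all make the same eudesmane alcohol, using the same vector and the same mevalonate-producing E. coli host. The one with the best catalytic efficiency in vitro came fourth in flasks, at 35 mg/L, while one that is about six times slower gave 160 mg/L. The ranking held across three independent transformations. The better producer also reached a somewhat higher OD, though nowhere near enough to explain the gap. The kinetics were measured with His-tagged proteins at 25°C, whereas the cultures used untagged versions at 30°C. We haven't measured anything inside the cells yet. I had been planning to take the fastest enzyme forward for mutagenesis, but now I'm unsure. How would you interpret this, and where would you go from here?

My best bet is that the better producer gives more active enzyme per cell, and I'd take it forward. Catalytic efficiency says nothing about expression or lifetime, and if FPP is saturating in your host, kcat matters more than kcat/Km.

I'd check these in order:

1. The fast enzyme may express or fold poorly. Compare total and soluble fractions at about 6 and 24 hours by SDS-PAGE, or by targeted proteomics if the bands are faint. Low total protein calls for a new ribosome binding site, and insolubility for an MBP or SUMO fusion. If your vector uses trc, which can leave the synthase limiting even at high copy, also try both enzymes under T7 in a DE3 version of your host, though not every synthase gains much.

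2. It may be unstable at 30°C. Run both strains at 25 and 30°C, and measure residual activity after holding the purified enzymes at 30°C for a few hours. A narrower gap at 25°C would point to folding or stability.

3. The assay may flatter it. Compare rates at 30°C with high FPP to reveal low kcat or substrate inhibition, and include the tagged constructs in the flasks, since tags can change expression.

Measure farnesol too, as more of it in the poor producer would suggest FPP backing up, which could also explain the lower OD.

For group meeting, present the ranking as reproducible and the mechanism as untested. Keep the fast enzyme as a second candidate, and screen any mutants by titre in your host.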